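A single arginine sits at the edge of a loop in DNA polymerase θ, touching the DNA. The conventional loop deletion takes it along, and the enzyme barely extends a short hairpin. Leave the arginine while removing the rest, and activity is roughly normal. The loop was getting credit for its neighbour's work.

TDP43, a splicing protein, offers something similar. Changing all the aromatic residues in its disordered stretches abolishes droplets and damages splicing, but the tryptophans among them help splicing independently. Changing only phenylalanines removes droplets at little cost. In each case, a second, different alteration reveals that the first destroyed more than was intended.

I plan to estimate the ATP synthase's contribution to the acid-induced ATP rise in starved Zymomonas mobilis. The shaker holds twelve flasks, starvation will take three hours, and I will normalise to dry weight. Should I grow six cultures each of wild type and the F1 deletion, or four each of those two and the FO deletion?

The first design rests everything on one alteration, just as the conventional loop deletion does. My equivalent of the arginine or the tryptophans is ATP production outside the synthase, which is weak in the starved F1 deletion. I would get a beautifully replicated flat line and assign the entire wild-type rise to the synthase, perhaps wrongly.

The FO deletion offers the second opinion, as it makes ATP normally from glucose and still rises modestly after acid. But it isn't simply a trimmed version of the first deletion, and neither strain's oddity is understood, so I must test both.

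I will grow four of each. Every starved culture gets split three ways, for a 3.5-unit pH drop, a mock pulse and 5 mM glucose. After mock correction, only a mutant with a wild-type glucose response can serve as background. I will call the difference provisional and list that mutant's residual rise separately.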